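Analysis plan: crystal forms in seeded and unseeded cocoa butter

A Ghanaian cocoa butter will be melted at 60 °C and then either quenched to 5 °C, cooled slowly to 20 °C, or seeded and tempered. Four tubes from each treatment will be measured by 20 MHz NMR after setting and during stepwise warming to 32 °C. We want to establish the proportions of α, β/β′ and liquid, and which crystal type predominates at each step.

Acquisition will consist of about 100 µs of free induction decay (FID) and then a CPMG echo train lasting through the liquid decay, which helps resolve semisolid from liquid.

We will not derive fractions from a three-function FID fit. One damped sinc is probably too rigid for β/β′ crystals, and the α Gaussian compensates. Tempered butter can thus appear to hold tens of percent α, and partly melted butter can be assigned the wrong major polymorph.

The analysis will proceed as follows.

1. We will construct the α basis from exp[−½(t/T)²], using 20 linearly spaced T values and permitting none outside 11–13 µs.
2. The β/β′ basis will contain exp[−½(Bt)²]·sin(At)/(At) at 40 linearly spaced A values from 0.145 to 0.190 rad/µs. It will also contain 100 logarithmically spaced exponentials, exp(−t/T), from 17 to 45 µs to carry its non-oscillating signal.
3. Two further sets of 100 logarithmically spaced exponentials will represent semisolid (50 µs to 2 ms) and liquid (2 ms to 1.2 s).
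4. B will be selected to minimise residuals in the tempered tubes and fixed thereafter. We anticipate 0.060–0.067 µs⁻¹.
5. Every complete decay will be fitted by non-negative least squares, with amplitudes as the only unknowns.
6. Class totals, with the two β/β′ sets merged, will be divided by the overall amplitude. Semisolid will have its own column.
7. Each FID will also be fitted to S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with positive, freely varying parameters, to obtain M₂ = 1/T² + A²/3. Values around 0.007 µs⁻² support α, whereas 0.014–0.016 µs⁻² will overrule a claim of mainly α solid.

Replicate standard deviations will accompany all means, particularly at low solid content. The fractions are semi-quantitative, can err in either direction and do not distinguish β from β′. Because the approach has been checked only narrowly, each treatment will also be examined by X-ray diffraction, both fully set and partly melted.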